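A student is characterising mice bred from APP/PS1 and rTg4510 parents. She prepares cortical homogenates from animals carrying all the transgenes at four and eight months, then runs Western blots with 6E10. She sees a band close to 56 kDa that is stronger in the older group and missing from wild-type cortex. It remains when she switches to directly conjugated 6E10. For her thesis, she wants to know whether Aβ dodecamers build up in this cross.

**Question 1. Do her observations establish that the band is Aβ?**

No. Her mice express human tau, and lysate from mutant tau mice without human APP can show a 6E10 band at about 55 kDa. Wild-type cortex lacks both human proteins and cannot distinguish their contributions. Tau also builds up with age, and direct conjugation removes secondary-antibody artefacts while leaving any binding by 6E10 itself intact. The entire band could therefore be something other than Aβ.

**Question 2. How should she set up the next experiment?**

The essential addition is rTg4510 cortex with no human APP, matched for age and extraction. Using the parental tau line also matches isoform and mutation. She should run it next to her samples, together with APP/PS1-only cortex, background-matched wild-type and synthetic Aβ.

She then needs two replicate membranes containing the tau-only lysate. One receives anti-mouse secondary alone, to check for IgG heavy chain near 50 kDa if she uses indirect detection. The other is probed for total human tau, to compare position and amount. A negative control lane is persuasive only when its tau content equals or exceeds that of her samples.

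**Question 3. What should she do if the tau-only lane has the band?**

That signal cannot be human Aβ. If it depends on 6E10, is missing from wild-type and migrates with tau, she should suspect cross-reactivity and omit her matching band from Aβ totals pending identification. Subtraction is unsound because tau levels vary between lines.

Next she should ask whether tau immunodepletion removes the band compared with mock depletion, and whether Aβ40 or Aβ42 end-specific antibodies recover it. Even bands restricted to APP carriers need separating from fragments such as C99, near 12 kDa.

These tests matter because support for the tau explanation is weak. It is unconfirmed and may not extend beyond PS19 mice.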